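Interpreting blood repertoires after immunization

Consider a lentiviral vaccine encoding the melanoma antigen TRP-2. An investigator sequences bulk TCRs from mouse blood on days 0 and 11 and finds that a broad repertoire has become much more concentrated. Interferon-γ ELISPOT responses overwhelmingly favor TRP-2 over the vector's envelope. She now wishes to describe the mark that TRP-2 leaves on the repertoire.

That description requires sequencing mice given an identically prepared and administered empty vector. Vector alone can lower diversity roughly tenfold, rivaling the vaccine, while ELISPOT overlooks expansions against anything left out of its wells. At equal read depth, compare each animal's log fold change in diversity between groups, and assign only the excess to TRP-2. Also compare V/J usage and the summed frequency of clones exceeding 1%, which may be more revealing. Evidence across platforms is sparse, so each experiment's controls must set the expected drop.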